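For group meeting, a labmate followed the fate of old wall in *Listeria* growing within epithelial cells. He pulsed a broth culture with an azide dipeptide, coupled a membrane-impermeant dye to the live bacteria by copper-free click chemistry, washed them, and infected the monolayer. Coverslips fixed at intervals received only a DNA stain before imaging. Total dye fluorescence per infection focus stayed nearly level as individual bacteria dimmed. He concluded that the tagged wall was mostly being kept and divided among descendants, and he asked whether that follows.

It does follow, and the standard analysis can proceed. This pattern deserves suspicion when dye is attached after the chase. Any probe that lingered through the wash and entered new wall then becomes fluorescent too, so fresh incorporation can cover up rapid loss. Such experiments need a chase under a reversible synthesis block.

His only click reaction took place before infection, however, with a dye that could not reach the cytoplasmic precursors. The bacteria may well have gone on using leftover azide dipeptide, but that material never received a fluorophore and is invisible in his images. The signal belongs to wall that was tagged at the outset. There is therefore no reason to arrest synthesis or look for recovery afterward.

He should sum background-subtracted fluorescence over the bacteria in each focus, using the DNA stain to locate them, and plot that total beside the bacterial count. A level total with a rising count supports dilution by growth. His conclusion applies to the wall that the dye could reach and to the hours over which he followed it.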